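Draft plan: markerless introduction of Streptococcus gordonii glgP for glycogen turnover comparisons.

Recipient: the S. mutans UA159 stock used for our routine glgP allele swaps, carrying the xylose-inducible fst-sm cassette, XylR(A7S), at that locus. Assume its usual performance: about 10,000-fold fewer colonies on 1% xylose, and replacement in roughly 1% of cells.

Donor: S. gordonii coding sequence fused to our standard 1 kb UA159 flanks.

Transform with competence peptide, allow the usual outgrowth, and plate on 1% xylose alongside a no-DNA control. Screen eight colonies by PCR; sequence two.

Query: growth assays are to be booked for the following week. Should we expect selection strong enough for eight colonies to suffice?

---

Taking your figures, a million cells would give about 10,000 replacements and 100 escapers, so roughly 99% of colonies on xylose should be correct. The question is whether this donor changes either number enough to matter.

A colony can also grow because the toxin or its regulation has mutated. However, this is the same stock with the same cassette at the same locus, so that background is already in your 10,000-fold figure. An unlucky culture rich in early escapers would show up on the no-DNA plate.

Could true replacements fail to appear? They might die if plated before the cassette had segregated away, but your usual outgrowth already accommodates that. The incoming gene encodes a glycogen phosphorylase, and I see no reason for it to make xylose toxic or to be needed for colony formation on ordinary medium. Even a poorly functioning enzyme should leave the cells recoverable. Nor should it affect XylR control in cells that retain the cassette.

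Sequence divergence could reduce recombination if you depended on the S. gordonii sequence for pairing, but your 1 kb UA159 flanks provide the homology. Crossovers within the coding region could make a hybrid only if native glgP sequence remains beside the cassette, and sequencing across the insert would reveal that. There is also plenty of margin for a less efficient donor. A tenfold fall in replacement still leaves about 90% correct colonies. Even a hundredfold fall leaves half, with only a 1 in 256 chance that all eight picks are wrong.

Yes, I am confident that selection should be strong enough, and I would expect seven or eight of your eight colonies to carry the replacement. Go ahead as drafted and book the growth assays, assuming your normal sequencing turnaround fits that week.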